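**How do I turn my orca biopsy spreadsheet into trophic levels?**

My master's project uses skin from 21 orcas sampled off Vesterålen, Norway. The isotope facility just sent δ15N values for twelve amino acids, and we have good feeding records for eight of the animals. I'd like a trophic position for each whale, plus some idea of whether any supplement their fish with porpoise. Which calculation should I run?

**Best answer:** Use proline and phenylalanine: TP = 1 + (Pro − Phe − 3.1)/4.5. It's plausible for Norwegian orca skin, whereas the familiar glutamic acid equation overstates enrichment per step and lands about two levels low.

Results vary between labs, and species can be misranked, so first confirm that your eight sit roughly one level above their average prey. Compare only within this population's skin.

For occasional porpoise meals, don't count on TP or threonine. Cluster the untransformed multi-amino-acid profiles (Euclidean distance, complete linkage), and let those eight label the groups.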